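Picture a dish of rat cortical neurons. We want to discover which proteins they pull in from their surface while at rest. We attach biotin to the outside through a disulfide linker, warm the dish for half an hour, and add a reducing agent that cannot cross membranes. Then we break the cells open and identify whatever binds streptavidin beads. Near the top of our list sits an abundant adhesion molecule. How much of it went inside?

You can't tell yet, because the beads also catch whatever the reducing agent missed. Call the fraction that entered f, and the fraction of outside label that survived r. The impostors' share is r(1 − f) divided by [f + r(1 − f)]. Suppose r is 2%. If 30% of our molecule enters, under 5% of its signal is false. If only 1% enters, about two thirds is false.

So measure both. A dish that is labeled, kept cold and stripped gives you r. A warmed, stripped dish, less that background, gives you f. Express each against an unstripped dish.

What if the leftovers matter? Cover them while the membrane still protects everything inside. After stripping and quenching, add free streptavidin at 25–50 micrograms per milliliter for thirty minutes on ice. Wash five times before lysing, or it will cover your real cargo too. Take the cold dish through exactly the same steps, and subtract its signal from every peptide.

Labs get mixed results with stripping, and support for the block is narrow. Check that your cold neurons look unlabeled and your warmed ones still stain inside.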